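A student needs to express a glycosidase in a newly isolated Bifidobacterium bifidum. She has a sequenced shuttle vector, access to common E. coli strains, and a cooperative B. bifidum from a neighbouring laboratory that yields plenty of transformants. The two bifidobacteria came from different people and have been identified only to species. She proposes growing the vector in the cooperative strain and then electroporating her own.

Question 1. Can she count on at least partial protection from the borrowed strain?

She cannot, because members of one species can have different restriction–modification systems. The donor may leave her isolate's recognition sites bare, and its methylation can make transformation worse than with unmethylated DNA. Cutting by methylation-dependent enzymes is the suspected reason.

Question 2. Where should she produce the vector?

She should transfer it into dam⁻ dcm⁻ E. coli and purify it there, since routine cloning strains add methyl groups. A restriction-deficient derivative of her own isolate with intact methylation would be preferable, but she has none. Any other Bifidobacterium needs evidence of compatibility.

Question 3. What experiment would justify her original proposal?

The size and frequency of the penalty are poorly known, so she should split one batch of her isolate among equal doses of donor-derived and unmethylated vector, in triplicate, with a no-DNA control. Efficiency equals colonies ÷ (micrograms × fraction plated). The borrowed strain qualifies only if its DNA gives the higher efficiency in her isolate.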